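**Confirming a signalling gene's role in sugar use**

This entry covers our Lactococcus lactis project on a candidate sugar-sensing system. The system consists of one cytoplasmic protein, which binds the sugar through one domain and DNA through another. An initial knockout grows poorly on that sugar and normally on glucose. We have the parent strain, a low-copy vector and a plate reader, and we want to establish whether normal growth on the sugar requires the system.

Single knockouts can mislead when a sensor kinase and its regulator are separate proteins. The surviving partner may cause the defect, so a claim about that kind of system needs a strain lacking both. Here, one protein does the sensing and the regulating, and removing it strands no phosphotransfer partner. Use ordinary deletion and complementation.

1. **Make an unmarked, in-frame deletion that removes both domains.** A surviving fragment could still bind DNA, and a resistance cassette could alter nearby transcription.
2. **Sequence the locus and check expression of neighbouring genes.** Genes for sugar uptake often lie beside their regulator, so damage introduced during construction could imitate a regulatory defect.
3. **Return the gene at near-native expression.** Rescue ties the defect to the deletion, whereas overproduction can create effects of its own. Put empty vector into the parent and mutant so that all strains bear a similar burden.
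4. **Grow all three strains together on the test sugar and on glucose.** Use independent cultures, washed and adjusted to the same starting density. Glucose shows whether the mutant is generally unwell.
5. **Compare growth rates and report confidence intervals.** Decide beforehand what reduction matters. Call rescue complete only when the interval excludes a shortfall that large, because a nonsignificant difference may simply reflect noisy measurements.
6. **Draw the conclusion from these strains.** If the deletion slows growth on the sugar and the returned gene restores it, report that the system is needed for normal growth under those conditions. If rescue fails, check expression from the plasmid and look for secondary mutations before making the claim.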